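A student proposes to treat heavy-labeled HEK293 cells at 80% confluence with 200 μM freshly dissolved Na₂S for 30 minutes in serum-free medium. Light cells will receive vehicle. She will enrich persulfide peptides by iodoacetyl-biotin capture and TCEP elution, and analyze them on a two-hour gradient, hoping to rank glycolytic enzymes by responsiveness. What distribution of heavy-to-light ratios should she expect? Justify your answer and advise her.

Model answer: The design treats briefly supplying an ingredient as equivalent to making the product. Where the ingredient and its target cannot react as they stand, some other process has to connect them, and that process may deliver little in the time allowed.

Here the ingredient is sulfide and the targets are mostly reduced cysteines. Forming a persulfide from them requires oxidation, which is probably limiting. Chemistry alone cannot give the size of the response, but in HEK293 cells this pulse can leave essentially all quantified sites unchanged. She should be prepared for ratios clustered around one. She may still identify hundreds of peptides, since untreated cells contain persulfides too, but her ranking would then be a ranking of noise.

The prediction needs checking, because laboratories disagree. Sulfide salts can raise total persulfidation in other cell types treated for 1 to 24 hours, and why the outcomes differ is untested.

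She should pilot Na₂S against vehicle in her own assay, alongside 200 μM Na₂S₄ for 30 minutes, and normalize to non-cysteine peptides in the unenriched input. Flat sulfide ratios beside a broad polysulfide shift would support a real lack of detectable induction. Two flat distributions would call for troubleshooting the reagents, enrichment and normalization. To compare susceptible sites on her enzymes, she should make polysulfide the main treatment.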